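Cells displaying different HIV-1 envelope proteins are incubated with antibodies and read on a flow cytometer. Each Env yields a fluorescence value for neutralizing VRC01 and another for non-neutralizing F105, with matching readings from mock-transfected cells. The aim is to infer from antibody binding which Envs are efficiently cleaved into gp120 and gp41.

Approximately, fluorescence = background + expression × binding per Env. Dividing background-subtracted VRC01 by F105 cancels expression, but both depend on CD4-binding-site access. Shielding can push both toward zero, leaving noise despite efficient cleavage and VRC01 neutralization. The denominator must therefore track expression elsewhere, as 2G12 or PGT121 does. This gives score = (antibody − its mock)/(marker − its mock). Calculate it separately for cleavage-dependent PGT151 and F105, keeping high-PGT151, low-F105 Envs regardless of VRC01. Evidence is too sparse for universal cutoffs, so calibrate with cleaved and uncleaved controls and confirm by blotting.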